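A marker can only lead you to things that still display it, and the things most disturbed by your experiment may not. Take T cells in a tumour after vaccination against a self antigen. Probes for their receptors can miss some, probably because impaired cells have too few or too weak receptors. Use that count as your total, and the working fraction looks too high.

Or take microglia, immune cells of the brain, that develop without the actin regulator Arp2/3. Some lose much of the surface protein used to collect them, and we don't know why. Collect in the customary way and you risk missing the most abnormal. The biology differs, but the sampling error is the same.

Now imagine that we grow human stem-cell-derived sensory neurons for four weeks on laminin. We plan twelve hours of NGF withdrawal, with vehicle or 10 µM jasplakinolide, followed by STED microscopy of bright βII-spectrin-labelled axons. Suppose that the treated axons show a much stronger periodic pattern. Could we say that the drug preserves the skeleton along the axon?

That word "bright" is our receptor probe, our collection rule. Any length of axon that had lost spectrin would be left out, and we would announce more protection than we had.

We have grounds for suspicion. In mouse DRG neurons, withdrawal leaves spectrin in place but disorganised, while this dose keeps most of it organised and clears it from certain stretches. The cause is unknown, and human cells need their own test.

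So run drug and vehicle with NGF as well as without. Pick axons by βIII-tubulin, and verify a distal sampling zone in healthy controls, because proximal mouse axons appear poorly periodic even untreated. Measure how much of the length carries spectrin, then how periodic it is, and claim full preservation only if both match healthy controls.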